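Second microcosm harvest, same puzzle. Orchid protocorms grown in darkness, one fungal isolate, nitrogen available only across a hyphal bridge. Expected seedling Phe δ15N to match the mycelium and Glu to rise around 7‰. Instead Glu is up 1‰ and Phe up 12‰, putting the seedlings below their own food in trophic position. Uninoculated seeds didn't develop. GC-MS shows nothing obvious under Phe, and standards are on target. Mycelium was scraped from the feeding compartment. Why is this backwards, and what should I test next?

Your result is probably real plant metabolism. In fungus-fed plants, Phe can end up far heavier than in the fungus while Glu barely moves, so trophic position comes out falsely low. Drop that calculation and report seedling minus mycelium for each amino acid separately.

The 7‰ Glu rise comes from consumers that deaminate amino acids and excrete light nitrogen, whereas protocorms retain and recycle theirs. Meanwhile, phenylalanine ammonia-lyase (PAL) probably diverts light Phe into phenolics, even in darkness, leaving the remainder enriched, though this explanation is untested in protocorms. Seedlings may also make their own Phe from fungal nitrogen.

Next likeliest is that the scraped mycelium misrepresents their food, through adhering medium or fractionation during transport. Check this first by comparing it with washed hyphae from the seedling side and, ideally, isolated pelotons. If their Phe is already heavy, change your baseline. Growing the fungus over a membrane makes clean harvesting easier.

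If the fungal samples agree, treat established protocorms with the PAL inhibitor AIP, trying 0, 10 and 30 µM alongside fungus-only controls. Allow a few weeks of new growth, since old protein dilutes the response. Falling phenolics and Phe δ15N would support PAL. If that is inconclusive, supply 13C,15N-Phe across the bridge and compare doubly labelled Phe in hyphae and peloton-free seedling tissue by GC-MS to test for intact transfer.

Coelution is unlikely given your checks, so save a second column for last. Keep some tissue for bulk δ15N, which should sit near the amino acid average of their food if nitrogen is mainly being redistributed.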